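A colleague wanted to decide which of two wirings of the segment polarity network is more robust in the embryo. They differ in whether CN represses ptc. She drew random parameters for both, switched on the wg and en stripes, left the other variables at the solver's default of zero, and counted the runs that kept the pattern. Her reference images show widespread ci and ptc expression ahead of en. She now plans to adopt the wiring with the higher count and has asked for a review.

The images show ci and ptc ahead of en, yet both models begin without their products. Each run therefore includes a race that the embryo does not face, in which CN must accumulate before WG turns on en in the wrong cells. That race can cut a success count severalfold. Because the disputed link affects PTC, and hence CN production, the penalty need not be equal for the two wirings. Their ranking could reflect start-up speed.

Before choosing, she should redo the starts for each wiring and every parameter draw. In a single cell with EN and HH fixed at zero, she should solve for the ci, CI, CN, ptc and PTC levels that make all five derivatives vanish. A root finder with several guesses is appropriate, since integration may oscillate. Those levels belong in every cell outside the en stripe, wg cells included. The seeded stripes and other zeros stay.

Whether the winner changes cannot be known beforehand. She should tabulate both starts on the same draws and base her comparison on the equilibrated one, noting that it only approximates early expression.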